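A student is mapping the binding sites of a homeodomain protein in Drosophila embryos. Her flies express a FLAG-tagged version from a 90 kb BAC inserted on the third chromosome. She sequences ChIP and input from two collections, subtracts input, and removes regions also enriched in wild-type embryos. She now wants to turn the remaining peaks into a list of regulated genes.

**Which peaks should she distrust?**

She should distrust all those within the 90 kb of genome that the BAC came from. Suspect calls there can make up a quarter of a short list.

**Why might her controls miss them?**

The likely reason is that extra copies multiply both ChIP and input, so subtraction leaves magnified background. Wild-type embryos lack those copies.

**What should she do before assigning genes?**

She should exclude the entire interval, learn the motif from the other peaks, and restore only independently supported calls, such as distinct summits with strong matches that are rare in random windows of that interval.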